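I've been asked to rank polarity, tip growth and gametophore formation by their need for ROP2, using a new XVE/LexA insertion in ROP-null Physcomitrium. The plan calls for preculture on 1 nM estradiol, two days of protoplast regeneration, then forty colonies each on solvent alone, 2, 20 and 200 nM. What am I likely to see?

Carryover from preculture is the obvious concern, but the solvent plate will show whether colonies return to the null form. What bothers me more is ranking thresholds with a ruler whose marks may be farther apart than the thresholds themselves. Everything between two marks gets recorded as a tie.

I might therefore see all three processes restored at 2 nM and wrongly assign them one requirement. For reasons unknown, ROP2 rescue can unfold completely under 1 nM, with occasional tip growth near 0.2 nM and small gametophores at twice that.

This insertion may differ, so I'll pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. I won't call a plateau or failure without that last plate, and if it adds expression or rescue I'll titrate between 1 nM and 1 µM. Since RT-qPCR may blur the low doses, and expression may peak below the family total, I'll rank each process by the first dose at which I see it.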